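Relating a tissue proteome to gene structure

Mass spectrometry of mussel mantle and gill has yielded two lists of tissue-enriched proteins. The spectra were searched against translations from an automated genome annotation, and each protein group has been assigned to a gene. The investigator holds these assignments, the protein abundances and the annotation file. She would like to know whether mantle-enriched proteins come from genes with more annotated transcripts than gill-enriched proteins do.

A protein database inherits the limits of its source annotation. If the pipeline kept only so many transcripts per gene, simple averages will understate the richer set most and usually narrow the difference.

Begin by tabulating distinct transcripts for all genes in the unfiltered file. An abrupt stop at a low or round number suggests a ceiling, particularly if genes accumulate there. Independent annotations or long reads can test that suspicion. A tail that fades into scattered high values needs no special treatment.

Where there is a ceiling, label the final histogram bin "this many or more" and give each tissue's fraction in it. Remove those genes from both lists and from the background of quantified genes before averaging. The resulting means apply only below the ceiling and are not necessarily less biased. The proteins themselves stay in the abundance analysis.

Finally, run a Wilcoxon test with labels permuted within abundance strata, first omitting the ceiling genes and then tying them at the top. Disagreement means that the conclusion rests on uncertain counts.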